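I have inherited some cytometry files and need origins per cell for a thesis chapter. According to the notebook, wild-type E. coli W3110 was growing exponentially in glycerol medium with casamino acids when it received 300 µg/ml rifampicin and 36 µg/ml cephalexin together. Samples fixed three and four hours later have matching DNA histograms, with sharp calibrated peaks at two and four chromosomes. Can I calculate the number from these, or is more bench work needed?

The usual approach is to read each finished chromosome as one origin present at drug addition. Its flaw is that any initiation after treatment also yields finished chromosomes, raising the count without blurring the peaks. That is a concern with chloramphenicol, which halts translation quickly but allows initiation to linger, potentially adding about a quarter. Findings on this vary among labs, so check any chloramphenicol protocol against rifampicin on a split culture.

Your cells received rifampicin with cephalexin, which is already the reference treatment. They are also wild type, so there is no reason to suspect the hyperactive or strongly overproduced DnaA that can defeat rifampicin. Go ahead with the files you have.

1. Gate single cells in the four-hour sample. Its sharp peaks and agreement with the earlier sample show that replication finished.
2. Measure the fractions of cells in the two peaks, f(2) and f(4).
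3. Calculate mean origins as 2·f(2) + 4·f(4).
4. Report this as origins per cell at drug addition, stating the drugs, doses and incubation time.

You need no correction or further bench work.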